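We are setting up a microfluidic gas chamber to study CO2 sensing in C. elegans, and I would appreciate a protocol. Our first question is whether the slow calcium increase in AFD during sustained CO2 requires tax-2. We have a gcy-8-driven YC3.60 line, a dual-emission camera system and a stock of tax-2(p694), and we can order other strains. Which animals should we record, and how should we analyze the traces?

Most people would start by comparing p694 with wild type, see an even larger slow rise, and conclude that it does not need tax-2. Recordings of the null, tax-2(ot25), give the opposite answer, because the rise is missing. The p694 lesion is in the promoter and likely spares some function in AFD. Order ot25 and make it your test of requirement.

Cross your sensor into both alleles. The gcy-8 promoter depends on tax-2, so expect dim nulls, and genotype the dim animals, as selecting for brightness may lose them. You can record them with longer exposures, although that is not known to bring back sensitivity to a small rise. Run wild type at the settings used for each mutant.

Deliver 3% CO2 in 21% O2 for three minutes, aiming for 10–20 worms of each genotype over several days.

Analyze the YFP/CFP ratio as (Rf − R0)/R0, one phase at a time, so that the early dip cannot cancel the rise:

- For the dip, R0 covers 30–10 seconds before CO2 arrives, and Rf covers 10–30 seconds after.
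- For the rise, R0 covers the last 30 seconds before CO2, and Rf covers the last 30 seconds in it.
- For the removal spike, R0 covers 16–8 seconds before the switch back, and Rf covers 8–16 seconds after.

The spike is normally three to four times the rise, so seeing a spike does not prove that you could detect a rise. Test that directly by dimming wild type to the null's signal at the same exposure, and image it in the same sessions as both mutants and ordinary wild type.

If dimming erases the wild-type rise, first try a brighter sensor whose promoter does not depend on tax-2. If the rise survives, accept the null's loss as biological, then use AFD-specific rescue to test its source, since strain background or other neurons could account for it.

Base your answer on the null, once the dimmed control has shown that a rise was detectable.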